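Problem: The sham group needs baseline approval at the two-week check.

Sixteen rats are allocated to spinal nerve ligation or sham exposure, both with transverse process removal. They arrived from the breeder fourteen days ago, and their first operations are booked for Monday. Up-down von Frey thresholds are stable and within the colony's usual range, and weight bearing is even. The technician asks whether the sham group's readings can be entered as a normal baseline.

Check the surgery date first. These readings precede any operation, so enter them as a normal baseline and proceed.

Concern arises after nerve exposure and bone removal, when shams may still overreact to strong forces at two weeks despite normal thresholds and stance. Judging recovery then requires grading responses well above threshold and comparing the change in curve area, from before surgery, with that in naive rats. Reports are limited and conflicting, so check your own animals before making any later recovery claim. Today, there is no surgical injury to cause the problem.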